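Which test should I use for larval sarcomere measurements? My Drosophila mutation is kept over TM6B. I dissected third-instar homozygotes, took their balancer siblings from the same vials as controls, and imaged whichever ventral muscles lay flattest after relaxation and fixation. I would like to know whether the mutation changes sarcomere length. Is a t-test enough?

Fix the comparison before picking a test. Your TM6B siblings carry Tubby, which itself shortens sarcomeres, so you need a non-Tubby control of similar background.

You also need comparable sizes. Bigger third instars tend to have longer sarcomeres, and a t-test cannot tell altered growth from a muscle defect.

Choose one muscle, say VL3, keep your pinning constant and record its length between attachments. Plot sarcomere length against that for each genotype in a pilot, as not every lab finds the same relationship. Commit to a window where the groups overlap (400–500 µm is a reasonable start) and dissect extras. Average the qualifying fibres for each larva, then run your test and state how many you dropped. Check that fibre lengths balance, and back this up with `sarcomere_length ~ genotype + fibre_length + batch`, also testing whether slopes differ.

If the mutants hypercontract, matching may erase a real effect, so show both analyses and weigh the animals. Check their crawling too, because reduced activity can lengthen sarcomeres indirectly.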